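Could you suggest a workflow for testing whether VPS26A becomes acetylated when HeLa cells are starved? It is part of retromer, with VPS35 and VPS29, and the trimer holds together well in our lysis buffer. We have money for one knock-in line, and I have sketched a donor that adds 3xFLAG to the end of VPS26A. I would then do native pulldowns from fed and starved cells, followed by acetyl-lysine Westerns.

Spend your one knock-in on VPS35, and let it carry untagged VPS26A onto the beads. A terminal tag can suppress modification of the protein it is attached to, so a blank from VPS26A-FLAG would leave your question unanswered. Yeast Shs1 loses much of its acetylation signal when fused to GFP, and apparently also with a 3 kDa epitope. Whether VPS26A is equally sensitive is unknown.

1. Check by transient expression that tagged VPS35 recovers plenty of endogenous VPS26A, and then make the line.
2. Purify from fed and starved cells, using washes that preserve the trimer.
3. Divide each eluate between a silver stain and blots. The bait should run far above VPS26A.
4. Confirm the VPS26A band by mass spectrometry.
5. Probe with two independent anti-acetyl-lysine antibodies, since their site preferences differ.
6. Compare conditions as acetyl signal at that band divided by VPS26A recovered.

Draw no conclusion from a blank VPS35 band, because that subunit now bears the tag. Should you later need VPS26A-FLAG, first check its normalized signal against that of the native protein.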